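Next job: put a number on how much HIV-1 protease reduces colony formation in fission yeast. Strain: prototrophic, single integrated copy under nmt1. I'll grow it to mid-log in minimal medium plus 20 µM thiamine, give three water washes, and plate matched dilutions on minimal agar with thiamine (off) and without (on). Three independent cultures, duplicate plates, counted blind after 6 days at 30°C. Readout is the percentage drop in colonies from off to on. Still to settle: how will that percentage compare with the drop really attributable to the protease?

The obvious reading is that the percentage drop measures the protease's effect, since the same washed cultures go onto both media at matched dilutions.

The plates also differ in thiamine, so the drop would be inflated if lacking the vitamin itself stopped colonies forming. That would require a strain dependent on supplied thiamine. This one is prototrophic and makes its own, and minimal agar without thiamine is a routine growth medium for fission yeast. Six days at 30°C is ample for colonies to appear, so a slight difference in growth rate would not alter the count. Thiamine stored in the cells will delay induction by a few divisions, but cells arrested at that point leave only microcolonies, far too small to score. A single repressed copy should leak too little to lower the off count appreciably.

The obvious reading holds. The measured drop, 100 × (1 − on/off), should match the drop attributable to the protease within plating and counting error. I'll report the mean and spread across the three cultures.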